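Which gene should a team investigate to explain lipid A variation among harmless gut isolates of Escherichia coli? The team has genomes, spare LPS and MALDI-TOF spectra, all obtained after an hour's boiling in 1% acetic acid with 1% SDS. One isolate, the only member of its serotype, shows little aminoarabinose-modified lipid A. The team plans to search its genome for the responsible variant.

**1. Is the trait secure enough to start the search?**

It is not yet secure. Identical treatment does not guarantee identical release, and lipid A still attached to its sugar chain goes nearly unseen. The team could be seeking a gene for a sampling artifact. Serotype is only a weak clue, so cleavage needs checking in each isolate.

**2. How can they obtain a representative profile?**

They should load equal LPS amounts from before and after hydrolysis on a gel and silver-stain it. The ladder should fade below that of a tenfold-diluted starting sample. Failing that, they boil with acid and SDS at 2% apiece, moving to 4% if necessary, and test every hour for four hours. The weakest, shortest treatment that removes the ladder is the one to use.

**3. After stronger treatment, when can the genetics begin?**

It can begin once a second LPS preparation, boiled for 1.5 to 4 hours in 1 M acetic acid, gives a matching profile. Since either method could remove aminoarabinose (131 Da), they should also check that an easily cleaved isolate retains it under the harsher conditions.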